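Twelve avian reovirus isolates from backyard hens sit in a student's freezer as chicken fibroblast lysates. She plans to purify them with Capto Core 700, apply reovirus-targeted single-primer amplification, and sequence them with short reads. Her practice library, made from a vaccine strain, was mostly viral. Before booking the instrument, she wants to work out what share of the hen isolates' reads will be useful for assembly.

Let V and H be the amplified viral and host material, so the viral share is V/(V + H). Resin and amplification typically leave field isolates at 1–5%, and 2% means H = 49V. A culture-adapted strain may mask H through a larger V.

Reaching 50% requires cutting H about fiftyfold, which rRNA depletion usually achieves. Before reverse transcription, she should hybridize DNA probes to chicken 18S, 28S and mitochondrial RNAs, apply RNase H, then DNase I, and bead-purify. Evidence is limited, so she should confirm the share on a few hen isolates.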